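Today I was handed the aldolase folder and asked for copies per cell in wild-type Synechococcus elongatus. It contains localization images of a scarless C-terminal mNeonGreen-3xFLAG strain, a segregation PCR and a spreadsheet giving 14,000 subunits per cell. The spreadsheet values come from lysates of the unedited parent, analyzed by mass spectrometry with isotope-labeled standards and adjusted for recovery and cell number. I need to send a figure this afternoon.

Ordinarily I would quote the count as it stands, which would probably be too low if it came from the fusion strain. That tag tends to cut abundance by about half in this species, so I would provisionally divide by 0.5 until I had measured the ratio.

But these lysates came from the unedited parent. The fusion supplied only the pictures, and no tag could have depleted the protein that was counted. I'll send 14,000 subunits per cell, along with the growth conditions and the assay's uncertainty.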